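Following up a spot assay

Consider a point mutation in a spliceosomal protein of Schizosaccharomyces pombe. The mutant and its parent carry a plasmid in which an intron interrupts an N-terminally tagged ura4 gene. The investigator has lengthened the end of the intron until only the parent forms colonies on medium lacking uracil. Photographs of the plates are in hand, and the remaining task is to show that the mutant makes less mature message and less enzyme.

Growth and band intensity respond over different ranges of splicing efficiency. A trace of enzyme can support a colony, so an intron weak enough to starve the mutant may leave even the parent without a visible product. Each assay therefore needs its own choice of reporter.

1. Prepare branchpoint-to-acceptor distances of about 12, 16, 21 and 30 nucleotides, avoiding new acceptor sites. These values are starting points that require calibration.
2. Examine every construct in both strains by RT–PCR, immunoblotting, growth without uracil and growth on 5-fluoroorotic acid.
3. For plates, select a weak construct that places the strains on opposite sides of the growth threshold.
4. For RNA and protein, select an intermediate construct with a strong parental signal and a clear reduction in the mutant, even if it lets both strains grow.
5. Report the series together, with the efficient construct as a detection control.

If that control works but both test lanes lack spliced product, the comparison is below the detection limit. A single reporter suffices only when it already gives a clear molecular signal in the parent.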